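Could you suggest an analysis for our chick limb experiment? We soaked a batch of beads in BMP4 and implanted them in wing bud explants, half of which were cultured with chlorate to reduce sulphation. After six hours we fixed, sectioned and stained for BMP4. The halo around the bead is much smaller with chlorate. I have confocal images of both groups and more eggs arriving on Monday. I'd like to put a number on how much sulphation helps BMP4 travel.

First measure BMP4 in the beads themselves, using a thin band just inside each outer edge on unsaturated images with common settings. Treated tissue can drain or destabilise a bead's protein, so a shared soak does not guarantee equal sources six hours later. Your small halo could even be the remnant of a large one.

Use Monday's eggs to fix both groups in parallel at one, two, four and six hours, including blank beads. Measure the bead band and, separately, 10 µm tissue rings out to 200 µm. Subtract the corresponding blank values and scale everything to the earliest controls' mean innermost ring.

Compare bead signals by two-way ANOVA for treatment and time, with confidence intervals. At times when they match, differences in profile area and decay give you the tissue effect. If chlorate beads fade, report that and use the earlier, matched times. Depleted six-hour samples alone cannot separate supply from spread.

The evidence for such fading comes from Fgf8 in mouse forebrain, so let your own series establish whether and when it affects BMP4.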